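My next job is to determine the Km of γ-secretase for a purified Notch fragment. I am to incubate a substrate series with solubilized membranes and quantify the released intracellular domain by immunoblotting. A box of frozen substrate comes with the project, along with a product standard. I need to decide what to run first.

I am tempted to try the highest concentration and accept the box if I get a strong band. That would tell me little about the bottom of the curve, and a neat series of product standards would only show that the blot works.

What gives me pause is C99. In an AlphaScreen assay, it reportedly remains very active at saturation after freezing yet reads erratically at low concentrations, more so after a week or longer at −80°C. I have a different substrate and a different readout, so I need to find out whether anything similar happens here.

Purifying on the day would avoid the question. To use the box, I need triplicate reactions at my lowest concentration, with inhibitor blanks. I will load three twofold dilutions of each beside standards containing matching uncleaved substrate, keeping the bands within the linear response. After correcting for background and dilution, I want agreeing replicates and no drift beyond their error.

That blot comes first. If it passes, I will start with the box and compare once against fresh substrate before giving anyone a Km. If it fails, I will purify my own.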